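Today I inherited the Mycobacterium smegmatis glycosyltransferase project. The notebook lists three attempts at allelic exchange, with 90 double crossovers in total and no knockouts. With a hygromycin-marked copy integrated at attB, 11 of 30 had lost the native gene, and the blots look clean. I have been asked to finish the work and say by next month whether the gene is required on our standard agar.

I know that nobody could isolate this mutant, but can it grow? It might just compete poorly or tolerate sucrose badly. I need to take the spare copy away from the deleted strain.

I'll transform it with an empty kanamycin-marked attB vector, alongside an equal amount of the gene-carrying version, select on kanamycin alone and wait for stragglers. Then I'll count hygromycin-sensitive swaps per microgram, checking nulls by PCR and Southern blot. Similar yields would give me the knockout and rule out essentiality here. If only the gene-carrying version swaps in, I can defend calling it essential.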